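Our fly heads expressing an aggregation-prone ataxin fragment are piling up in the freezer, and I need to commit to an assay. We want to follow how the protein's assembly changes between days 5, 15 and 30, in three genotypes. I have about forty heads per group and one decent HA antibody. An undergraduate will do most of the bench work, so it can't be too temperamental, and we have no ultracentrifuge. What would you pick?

I'd use semi-denaturing agarose electrophoresis (SDD-AGE) with your HA antibody. It shows the size range of SDS-resistant assemblies without an ultracentrifuge.

Split each group into four replicates of ten heads. Homogenise each in 50 µL of mild lysis buffer with protease inhibitors, and clear at only 1,000 g to keep the aggregates. Add sample buffer to 2% SDS without boiling, run two heads' worth on 1.5% agarose with 0.1% SDS, and capillary blot overnight onto nitrocellulose.

Boil another aliquot for an ordinary western to follow monomer and loading. Have the student practise on spare old flies and HA-negative controls, then put all nine groups on each gel.

If the smears prove unreliable, a cellulose acetate filter trap is easier, though it reports amount rather than size. Both can miss small oligomers. If those matter, homogenise in plain PBS and try a glutaraldehyde titration on an aliquot before adding detergent, then run a western.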